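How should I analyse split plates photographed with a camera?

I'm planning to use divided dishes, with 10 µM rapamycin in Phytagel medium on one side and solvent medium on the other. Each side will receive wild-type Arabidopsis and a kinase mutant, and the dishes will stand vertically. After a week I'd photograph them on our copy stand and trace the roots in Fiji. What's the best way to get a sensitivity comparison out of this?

Collect daily growth, because one photograph of unmarked roots will miss most of the story. In wild type on Phytagel, that dose stops inhibiting root growth after a day or two. A week's total combines those days with the recovered ones and shows almost no effect. Divided dishes and a camera don't change that arithmetic.

1. Use 0.1% DMSO in both compartments, and prepare several dishes with seedlings of matched age.

2. Immediately after transfer, mark every root tip on the back of the dish with a fine pen.

3. Add a mark at the same hour each day through the end of the week. You need the later days to see recovery.

4. Take your final photograph square on, with a ruler in the plane of the roots. Set the scale in Fiji and trace along each root from one mark to the next.

5. For each dish, genotype and day, calculate mean segment length on rapamycin divided by mean segment length on solvent. Use only that day's segment, as distance from the starting mark carries the initial deficit forward.

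6. Plot these ratios against day. Expect wild type to sink and then come back towards 1. Read the mutant's plot separately, since altered sensitivity may come with different timing.

7. Repeat with a fresh batch of dishes, and see whether the early dip is large and consistent enough to tell the genotypes apart.

8. If it is, start by trying one window for both while the drug is still active, probably the first 24 or 48 hours. This measures the early response, which need not match long-term sensitivity.

If you also want sustained inhibition of TOR, rapamycin's target, add an AZD-8055 dose series. It acts by a different mechanism and halves wild-type root growth at about 0.6 µM. Use total growth for treatments whose ratios stay down, and report the daily curves for those that rebound.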